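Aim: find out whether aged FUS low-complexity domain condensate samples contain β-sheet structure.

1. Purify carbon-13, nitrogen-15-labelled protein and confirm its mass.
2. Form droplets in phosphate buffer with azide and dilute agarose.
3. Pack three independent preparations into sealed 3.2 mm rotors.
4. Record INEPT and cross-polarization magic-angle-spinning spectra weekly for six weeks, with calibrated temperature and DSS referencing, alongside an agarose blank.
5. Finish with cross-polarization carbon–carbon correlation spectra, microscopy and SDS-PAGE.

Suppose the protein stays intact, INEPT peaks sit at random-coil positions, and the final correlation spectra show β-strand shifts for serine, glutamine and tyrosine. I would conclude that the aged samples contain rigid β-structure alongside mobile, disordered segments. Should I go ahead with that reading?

Let's start with what each experiment can see. Cross-polarization relies on dipolar couplings that survive when segments are fairly rigid, whereas INEPT favours segments moving quickly enough to retain coherence. If the aged samples were entirely liquid and disordered, we would expect random-coil INEPT peaks and little cross-polarization signal. If they had merely become a disordered glass, we would get cross-polarization, but with broad peaks spread across many conformations. Neither predicts consistent β-strand shifts in three residue types.

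Could something else supply those peaks? Agarose has carbon signals near the serine β-carbon region, but it is dilute and unlabelled, so adjacent carbon-13 pairs are rare and its cross-peaks should be negligible. We also have the blank, and sugar cannot explain the glutamine and tyrosine correlations. A referencing error would move all carbons together, while β-strands move α- and β-carbons in opposite directions, and DSS covers this anyway. Freezing could immobilise the protein, but the temperature is calibrated. Intact protein on the gel argues against aggregated fragments.

Spinning could concentrate the droplets or speed their ageing, and agarose or rotor surfaces might encourage nucleation. That would matter if we claimed a natural ageing rate, or placed the structure inside droplets rather than in fibrils growing from them. Our claim concerns only what these aged samples contain. Likewise, the two experiments have different efficiencies and can both miss intermediate motion, so their intensities do not give population fractions or tell us whether rigid and mobile segments share a chain. The proposed wording depends on neither point.

I would go ahead with that reading. The risk of an artefact producing this pattern looks low, and I am quite confident that it would support rigid β-structure alongside mobile, disordered segments in these samples.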